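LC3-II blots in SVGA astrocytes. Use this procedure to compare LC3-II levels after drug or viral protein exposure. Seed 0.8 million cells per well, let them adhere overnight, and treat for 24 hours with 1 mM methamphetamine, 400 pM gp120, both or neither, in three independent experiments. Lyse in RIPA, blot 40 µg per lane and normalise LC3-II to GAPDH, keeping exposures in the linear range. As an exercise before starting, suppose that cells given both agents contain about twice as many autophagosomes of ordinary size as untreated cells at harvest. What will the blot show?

LC3-II is the lipidated form attached to autophagosome membranes, so twice as many autophagosomes of ordinary size should carry roughly twice as much of it. The question is whether anything in the procedure breaks that relationship.

Methamphetamine is a weak base, and at 1 mM it could accumulate in lysosomes, raise their pH and slow LC3-II degradation. That is plausible enough to matter if you later claim increased autophagic flux. Here, though, you have specified the number of autophagosomes at harvest, and they carry LC3-II whether they accumulated through faster formation or slower clearance. Undegraded LC3-II in autolysosomes could add to the increase, but would not reverse it.

As for handling, RIPA's detergents extract membrane-bound LC3-II well, and modest losses during washing or transfer should affect the lanes similarly. GAPDH can saturate at 40 µg, but you are keeping detection linear, and the treatment would have to roughly double GAPDH per microgram of protein to conceal the change. That is unlikely. The gp120 is far too dilute to contribute to the protein load.

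Expect a stronger LC3-II band, at about 14 to 16 kDa just below LC3-I, in the combined-treatment lane, with LC3-II/GAPDH roughly twice the untreated value. The supposition doesn't tell us what either agent alone will do. Report the result as increased LC3-II consistent with more autophagosomes, and add matched samples with and without bafilomycin A1 only if you also want to distinguish formation from clearance.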